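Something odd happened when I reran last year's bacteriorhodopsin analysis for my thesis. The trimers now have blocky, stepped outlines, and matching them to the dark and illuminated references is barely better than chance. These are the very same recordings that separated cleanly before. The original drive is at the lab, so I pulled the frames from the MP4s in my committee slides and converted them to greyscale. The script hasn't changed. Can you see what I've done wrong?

The MP4s are almost certainly the problem. They show the same recordings, but no longer contain the original height measurements. Three things probably changed:

1. Compression discarded fine detail. Video is encoded in blocks, which explains the stepped outlines, and borrows information from neighbouring frames. Both can erase the small displacements that distinguish illuminated from dark bacteriorhodopsin.

2. The height scale was altered. Export usually reduces heights to 256 display levels and may clip the extremes. Converting a colour palette to greyscale then gives brightness values that need not be proportional to height.

3. The frames may have been resampled. Resizing would put your trimers on a different scale from the references, while duplicated or dropped frames would upset the illumination timing.

The fix for all three is to go back to the raw files. Ask someone at the lab to upload them with their metadata and illumination timings, or check for a copy on the group server or institutional backup. If they need converting, use 32-bit floating-point TIFF stacks at the original pixel dimensions, with the height calibration retained.

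Start with just one recording that separated well last year and run the unchanged script. If the separation returns, you have your answer. If it doesn't, check that you have the same reference files, flattening and drift correction, then compare library versions, which can change underneath an untouched script.

While you wait, look on your laptop for last year's intermediate files, such as aligned stacks or saved NumPy or MATLAB arrays, which may be all you need. Lossless PNG frames are a partial fallback if you know the palette and height range. I wouldn't spend time smoothing or upscaling the videos, because that cannot recover the lost measurements.

Leave the MP4-derived numbers out of the thesis, and keep drafting with last year's results. This rerun gives you no reason to doubt them.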